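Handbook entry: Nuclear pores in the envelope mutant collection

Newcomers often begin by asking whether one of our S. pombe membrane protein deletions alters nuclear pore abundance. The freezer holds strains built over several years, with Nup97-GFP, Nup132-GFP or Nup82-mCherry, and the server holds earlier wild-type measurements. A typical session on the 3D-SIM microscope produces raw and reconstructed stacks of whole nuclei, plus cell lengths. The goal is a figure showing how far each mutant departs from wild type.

Steps 1 to 3 matter most. Comparing a mutant with whichever wild type is on file can create or hide an effect, because different nucleoporins give reproducibly different counts.

1. Choose one nucleoporin and fluorophore for all conditions. Equal brightness or membership of one subcomplex does not justify a substitution. Avoid basket proteins that are missing from many pores.

2. Whenever you switch markers, measure a fresh wild-type baseline in independent replicates beside the previous strain. Offsets are unexplained and only thinly documented, so they cannot be predicted. A lower count alone does not condemn a tag.

3. Image a same-marker control every time, matching cell cycle stage. Counts vary between replicates and increase during interphase.

4. Pick the brightest voxel, blank a surrounding spheroid, and continue until you reach 25% of the nuclear maximum. Begin with a spheroid 320 nm across and 625 nm deep. Inspect the detections, then freeze the settings so that all strains are treated alike.

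5. Enclose the spots in a convex hull, removing at most 10% if this raises the share on its surface. Divide count by hull area, because bigger nuclei hold more pores. Hull areas are unreliable for lobed nuclei.

6. Report, across replicates, each density divided by its own experiment's same-marker control mean. Use these ratios when confirming with a second marker, because trends transfer better than counts.

7. For absolute estimates, analyze simulated nuclei with known pore numbers and our instrument's blur and noise, and divide real counts by the recovered fraction. Merging hides about 10–30% of randomly placed pores at 4–7 per square micrometer, and more with crowding or clustering. Name the marker, since its offset survives correction.

8. Compare density changes with total nuclear fluorescence from unreconstructed stacks, after subtracting background and dividing by area. Unchanged signal with fewer spots may mean clustering.

9. If you need to know whether two markers label the same pores, image both in one strain and pair spots within 250 nm, since totals alone cannot tell you.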